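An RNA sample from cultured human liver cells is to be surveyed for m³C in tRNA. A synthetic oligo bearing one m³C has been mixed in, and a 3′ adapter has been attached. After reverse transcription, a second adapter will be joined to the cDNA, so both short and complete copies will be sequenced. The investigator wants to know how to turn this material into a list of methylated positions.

A polymerase reaching m³C can stop before it, stop just after copying it, continue with the correct base, or continue with a wrong one. Call these read counts B, J, C and M. The useful yield is therefore Y = M/(B + J + C + M).

Equivalently, Y is the probability of bypass multiplied by the probability of error given bypass. Both factors describe an encounter with m³C itself. Neither follows from fidelity on ordinary bases or performance at m¹A, so HIV-1 RT and RT-1306 have no automatic advantage.

ProtoScript II, although derived from M-MuLV, does well on both factors. Use it in its supplied buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, followed for tRNA by 16 hours at 35 °C. Evidence across sequences and buffers is limited, so check Y on the oligo.

Next, since mismatches are the signal, define r = non-C calls/coverage. Removing the methyl group should restore correct copying, so treat a portion with AlkB D135S before reverse transcription and calculate S = 1 − r(treated)/r(untreated). Begin with coverage ≥ 20, r ≥ 0.20 and S ≥ 0.50, and confirm new sites independently.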